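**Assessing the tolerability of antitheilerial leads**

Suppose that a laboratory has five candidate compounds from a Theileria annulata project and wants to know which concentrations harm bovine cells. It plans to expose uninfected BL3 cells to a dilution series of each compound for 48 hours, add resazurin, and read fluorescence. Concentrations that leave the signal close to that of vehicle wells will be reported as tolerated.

A viability assay suits a question whose subject is the health of the cells. It becomes misleading when the health of infected leukocytes is used to infer what has happened to their parasites. Cells transformed by T. annulata can multiply normally for days under a compound that cuts their parasite load about as far as buparvaquone does, so claims of inactivity require a parasite count.

The BL3 cells in this experiment are uninfected. They hold no parasite whose decline could go unnoticed, and harm to the bovine cell is exactly what the laboratory wishes to measure. The planned assay is therefore appropriate.

Seed equal numbers of cells at a density within the linear range of the assay, and keep the solvent concentration constant across the plate. Include replicate vehicle wells and blanks containing medium and dye. After treatment, subtract the mean blank from every reading and express each treated value as a percentage of vehicle. Plot these percentages against concentration, and report the tolerated range for each compound at 48 hours.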